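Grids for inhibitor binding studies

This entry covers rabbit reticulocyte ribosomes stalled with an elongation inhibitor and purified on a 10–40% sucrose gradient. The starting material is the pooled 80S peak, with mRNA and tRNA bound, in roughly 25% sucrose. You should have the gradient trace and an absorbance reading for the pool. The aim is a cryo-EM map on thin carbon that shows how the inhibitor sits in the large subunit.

The standard preparation removes the gradient sucrose to improve contrast, and its weakness is that isolated subunits can aggregate or lose peripheral rRNA order without the sugar. For a free 60S sample, we would therefore keep about 12% during concentration and about 1.2% on the grid. This pool contains assembled 80S ribosomes, which are reported not to need that protection. Although the drug binds the large subunit, that subunit is joined to its partner, so carry out the normal exchange.

1. Prepare cold, sucrose-free buffer with the same salts and inhibitor concentration as the gradient. Maintaining magnesium keeps the subunits together, and maintaining the drug keeps its site occupied.
2. Dilute the pool severalfold in this buffer and concentrate it by ultrafiltration at 4 °C. Diluting first lowers the viscosity and speeds filtration.
3. Dilute tenfold and reconcentrate, three times over. These rounds lower the remaining sucrose about a thousandfold, so it adds negligible background to the images. Keep the membrane covered, since drying loses material.
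4. Spin briefly to clear debris, then read the absorbance at 260 nm. Recovery varies, so the original reading cannot be used to set the final dilution.
5. Dilute to around 100–200 nM for a first screen. Carbon accumulates ribosomes, so it needs less sample than open holes do.
6. Place 4 µL on freshly glow-discharged thin carbon in a cold, humid chamber. Allow about half a minute for adsorption, then blot and plunge. The humidity limits evaporation, which would change the salt concentration.
7. Inspect the micrographs and initial class averages before booking a long collection. Well-separated particles with both subunits present confirm that the complex survived handling.

Collect on the best grid and refine the inhibitor site as usual.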